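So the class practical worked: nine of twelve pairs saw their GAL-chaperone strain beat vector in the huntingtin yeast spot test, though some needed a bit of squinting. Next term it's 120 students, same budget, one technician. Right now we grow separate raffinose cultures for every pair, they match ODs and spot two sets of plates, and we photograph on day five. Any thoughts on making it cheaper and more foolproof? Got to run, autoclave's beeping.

The biggest saving is to grow one culture per strain for the whole class.

1. Have the technician match ODs once and hand out aliquots. About 50 ml of raffinose culture per strain covers 60 pairs.
2. Give each pair one glucose and one galactose plate, or let two pairs share over a printed grid, with vector beside chaperone.
3. Have students spot 5 µl of fivefold dilutions, mixing before every transfer because yeast settles quickly. Dry the plates for two days beforehand so spots don't run.
4. Pilot the actual plate batch from frozen stocks, photographing on days two to five. The squinting may just be vector catching up, so pick the clearest day and refrigerate the class plates then. If rescue is speckled, try preculturing all strains overnight in selective 2% galactose to give the chaperone time to act, though this can thin the glucose spots.

Keep the pilot plates for anyone whose spots fail.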